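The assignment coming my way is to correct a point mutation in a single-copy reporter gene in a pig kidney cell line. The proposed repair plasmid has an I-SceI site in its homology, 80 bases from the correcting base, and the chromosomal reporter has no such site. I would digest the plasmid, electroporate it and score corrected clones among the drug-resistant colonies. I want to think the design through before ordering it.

Those 80 bases put the correction almost at the end of a molecule that would already be linear on entering the cell. Both features work against editing at HPRT in electroporated HT1080 cells. There, edits near the break are frequently lost, perhaps through exonucleases or mismatch repair. More seriously, predigested donor yields few or no targeted clones, and only around a third of the resistant colonies obtained with circular donor and an I-SceI plasmid.

A pig reporter is outside that system, so I'm taking its recipe as my starting point. That means 10 micrograms of undigested donor with 12.6 to 13.3 micrograms of plasmid encoding nuclear-localized I-SceI, electroporated in 0.8 mL. One extra cuvette of digested donor will help me check whether the benefit carries over, judged by corrected clones per viable cell. I'll count a clone only after seeing both junctions, loss of the original locus and the corrected sequence.

I'll order the donor with its site 0.5 to 1.2 kb from the correction and deliver it circular.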